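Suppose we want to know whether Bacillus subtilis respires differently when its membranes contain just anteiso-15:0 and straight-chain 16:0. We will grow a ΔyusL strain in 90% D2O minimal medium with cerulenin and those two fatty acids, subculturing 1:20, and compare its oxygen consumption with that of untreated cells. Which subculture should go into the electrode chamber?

Oxygen uptake reflects both the membrane and the cells' growth state. Each passage dilutes inherited chains twentyfold, so two predict (1/20)² = 0.25% remaining. That expression contains nothing about adapting to supplied fatty acids, and in this system clearance and adaptation together reportedly require five to eight passages. An early respiration difference could therefore reflect an unfinished transition.

It follows that both conditions need measuring. Run GC/MS and time regrowth at every passage, confirming that a parallel cerulenin culture without fatty acids cannot grow. Measure respiration once native chains meet your tolerance and regrowth times have leveled off.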